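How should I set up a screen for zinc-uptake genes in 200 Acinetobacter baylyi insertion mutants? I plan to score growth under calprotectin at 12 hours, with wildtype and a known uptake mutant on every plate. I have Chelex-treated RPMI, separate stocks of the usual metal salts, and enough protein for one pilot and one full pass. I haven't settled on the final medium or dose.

Best answer: You are rebuilding a medium from a stripped base, so anything you omit could become the bottleneck. Cells held back by one omission may never display the response you came to measure. For example, red light raises a nitric oxide signal in retinal cells given pyruvate, but not in fuel-free buffer, possibly because respiration needs feeding.

For you, the easy omission is manganese. Calprotectin ties it up alongside zinc, and good zinc uptake is no help against that. Wildtype could struggle as much as your real hits, which you would discard as negatives.

Screen with surplus manganese and no added zinc. Supplement the RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄, and add MnCl₂ to 25 µM final. Mix four parts medium with one part calprotectin in buffer containing 3 mM calcium.

Not every lab finds the same benefit, so spend your pilot on the two control strains at 0–400 µg/mL, with and without manganese. Choose a dose in the manganese series that clearly separates them, and confirm that 25 µM zinc rescues the mutant before committing the library.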